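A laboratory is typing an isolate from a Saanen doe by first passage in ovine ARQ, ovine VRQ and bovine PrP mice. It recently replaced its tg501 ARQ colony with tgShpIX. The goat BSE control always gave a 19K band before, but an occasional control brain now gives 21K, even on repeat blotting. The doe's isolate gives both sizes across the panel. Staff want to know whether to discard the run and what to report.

**Likely cause.** The recipient line can account for the control result. Although tg501 and tgShpIX express identical PrP, BSE may be uniformly 19K in the first and give a 21K minority in the second. Expression level or genetic background may be responsible, but neither is proven. A few such brains do not establish contamination, so do not discard the run on that basis.

Band size cannot settle the doe's case either. Classical scrapie sometimes gives 19K in ARQ mice, does so more often in VRQ mice, and commonly does so in bovine PrP mice.

**Action.**

1. Verify that one homogenate supplied all of the doe's groups. Judge each group against BSE and scrapie references in the same line.
2. Record 19K, 21K or mixed for every positive brain, and report the counts. Keep BSE under consideration wherever 19K appears.
3. Remove negative animals lost before day 100, then find each group's fraction positive.
4. Convert the positive animals' mean survival to a score. Use 1.00 before day 200, 0.83 for days 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 from 600 onward. Efficiency is this score times the fraction positive.
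5. Make the key comparison, starting with the control. BSE should transmit less efficiently to VRQ mice than to either ARQ or bovine PrP mice. Flag the doe's isolate if it does likewise.
6. Confirm with the bovine PrP blots. A dominant diglycosylated band fits BSE, whereas a much less glycosylated 19K pattern fits scrapie. Wild-type RIII mice provide a further check, with 19K expected for BSE and 21K for scrapie, including CH1641-like scrapie.

**Reporting.** Write "BSE excluded" only if both efficiency profile and blots support scrapie. Write "inconclusive" if they conflict or all lines transmit poorly.

**Cautions.** These expectations derive from a single BSE isolate, small groups and differing blot methods. Use your controls to check them, and set no fixed allowance for 21K brains. Low titre may distort the profile, and performance on BSE–scrapie mixtures is unknown.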